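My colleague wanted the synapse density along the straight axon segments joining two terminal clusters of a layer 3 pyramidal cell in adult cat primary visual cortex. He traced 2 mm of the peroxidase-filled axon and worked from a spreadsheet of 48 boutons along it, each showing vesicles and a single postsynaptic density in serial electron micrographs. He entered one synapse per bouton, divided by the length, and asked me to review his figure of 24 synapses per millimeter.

His calculation is sound. The thing to ask about a count from these segments is how an entry qualified for it. When swellings are identified by light microscopy alone, only about half of those between clusters form synapses, because the rest are bulges containing mitochondria without vesicles. A count of that kind needs multiplying by about 0.55 before it can stand for synapses.

Here, however, every entry already has vesicles and a postsynaptic density documented by electron microscopy. The spreadsheet contains no nonsynaptic swellings to discount. Each bouton also has just one postsynaptic density, so one synapse apiece is the right conversion. Scaling the list down would discard nearly half of a set of confirmed contacts and make the axon look more sparsely connected than it is.

I told him to go ahead with 48 divided by 2 mm, or 24 synapses per millimeter, for the stretch he traced. His methods should state how the boutons were identified, so that readers know they can use the density as it stands.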